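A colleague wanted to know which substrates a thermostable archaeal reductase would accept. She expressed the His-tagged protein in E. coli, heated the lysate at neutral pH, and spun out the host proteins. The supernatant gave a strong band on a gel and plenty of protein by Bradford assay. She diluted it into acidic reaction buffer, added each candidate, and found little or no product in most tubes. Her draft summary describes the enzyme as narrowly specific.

That conclusion is premature, because both protein measurements were made before acidification. A preparation can survive heat at neutral pH and then largely precipitate in acid, leaving good substrates untouched. Heat may subtly damage the enzyme, or leftover host material may aggregate with it. The cause is unproven and the evidence comes from a single reductase, so she should test her own material.

She should hold an aliquot at the final pH, concentration and temperature for the assay duration, centrifuge it, and run equivalent amounts of supernatant and pellet on a gel. If much of the enzyme is in the pellet, her negatives say little about specificity.

In that case, she should start again with unheated lysate, bind it to a little cobalt or nickel resin, and wash with neutral buffer. She should elute in a small volume at pH 7.4, as acidic elution can reduce recovery, and acidify only while assembling reactions. Once the new batch passes the same check and converts a known substrate, she can repeat the screen.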